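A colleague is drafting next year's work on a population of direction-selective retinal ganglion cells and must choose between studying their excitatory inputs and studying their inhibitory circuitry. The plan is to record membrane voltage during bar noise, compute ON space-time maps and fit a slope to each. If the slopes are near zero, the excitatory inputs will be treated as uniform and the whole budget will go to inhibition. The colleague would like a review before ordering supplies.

Reading zero slope as uniform excitation could send the year's work after the wrong mechanism. In simulated ganglion cells, inputs that differ in receptive field size or surround produce direction selectivity without a distinctive feature in the voltage map, and center size is nearly as effective as kinetics. Inhibitory differences leave no distinctive feature either, so an upright map cannot choose between the two projects. That finding comes from feedforward models, and it is good reason to examine the inputs in this tissue.

The plan should be revised as follows.

1. Establish the preferred direction in a few cells. Image glutamate release on the sides where preferred motion enters and exits, using regions small enough to avoid merging terminals. Present flashes and bar noise, and compare differences in width, surround and kinetics with variability between repeats. This shows whether the recordings can resolve them.

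2. With adequate resolution, map inputs across the dendritic field. Settings that work in simulation are independent black or white 20 µm bars, refreshed every 20–200 ms. Place them perpendicular to the preferred axis, add orientations to tell size from elongation, and record until split halves agree.

3. Average responses following bar onset in 20 ms bins. Measure timing at each input's central position and spatial shape at its peak. Regress each property on position along the preferred axis, accounting for cell and animal.

4. Try predicting held-out motion responses from the sum of the fitted inputs. Compare selectivity using ΣR(θ)cos(θ)/ΣR(θ), where R is the peak response at angle θ from preferred. If the prediction holds, equalize each property in turn to estimate its contribution.

Well-resolved, matching excitatory fields would justify turning to inhibition, alongside synaptic weights and already tuned inputs. The voltage maps can stay as a test for a gradient in excitatory center kinetics, but the budget decision should wait for the input maps.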